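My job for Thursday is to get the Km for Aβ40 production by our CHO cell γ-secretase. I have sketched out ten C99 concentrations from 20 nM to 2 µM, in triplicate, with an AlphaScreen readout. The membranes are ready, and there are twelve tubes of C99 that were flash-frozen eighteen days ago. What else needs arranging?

I should purify C99 on Thursday morning and use it straight away. Those tubes could give a convincing plateau yet leave the lowest concentrations scattered or stepped, spoiling Km. Storage beyond a week seems worst, though that is one lab's experience and shorter storage is not proven safe. Aggregation is the likely culprit, and synthetic Aβ standards won't reveal it. Before fitting, I'll dilute my lowest-substrate reactions twofold, fourfold and eightfold, with C99-matched calibration. Measured concentration times dilution factor should agree within replicate error. If no range agrees, I'll start over with new protein.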